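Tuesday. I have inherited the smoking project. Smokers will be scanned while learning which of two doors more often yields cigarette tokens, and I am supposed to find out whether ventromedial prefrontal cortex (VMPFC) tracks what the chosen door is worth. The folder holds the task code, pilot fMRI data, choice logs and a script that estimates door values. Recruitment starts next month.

Suppose VMPFC does follow those values. Valuable doors are also doors people feel sure about, so I could be looking at confidence, and nothing in this folder records it.

I'll insert a rating before every outcome, asking for the chance (50–100%) that they took the better door. Then I'll fit one GLM with rating and chosen value both modulating door onset, unorthogonalised. Their units differ, so I'll z-score each per person and run before comparing coefficients in an independent mask. If value drops out, I can't claim it beyond confidence, though it might still be there.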